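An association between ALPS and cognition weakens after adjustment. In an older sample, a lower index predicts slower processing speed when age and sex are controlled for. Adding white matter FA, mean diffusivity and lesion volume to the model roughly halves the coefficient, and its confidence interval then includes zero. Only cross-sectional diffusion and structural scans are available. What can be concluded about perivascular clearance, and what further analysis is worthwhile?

You can conclude very little about perivascular clearance. A lower ALPS index accompanies slower processing, but you haven't shown that it adds information beyond conventional white matter measures. Nor have you shown that it adds nothing, since the interval may still include a meaningful effect.

The likeliest explanation is that ALPS partly measures the same tissue properties as your covariates. It comes from the same tensor as FA and mean diffusivity, and is sensitive to crossing fibres, axonal damage and free water. Vascular disease could also affect both the index and cognition. Alternatively, poor clearance might damage white matter, in which case you have adjusted away part of a real effect. Cross-sectional mediation analysis cannot separate these accounts.

I would first fit both models to exactly the same participants, then add FA, mean diffusivity and log lesion volume separately to see which drives the attenuation. Bootstrap the change in the coefficient and report the additional variance ALPS explains. Check variance inflation too, although collinearity mainly widens intervals and would not by itself explain the halving. Include education, vascular risk, head motion and ventricular volume where available.

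Next, model the four component diffusivities. A clearance account predicts an association mainly with lower Dxx, whereas higher Dyy in projection fibres and Dzz in association fibres would point towards tissue damage. Even a selective Dxx effect would only be suggestive, because left-right crossing fibres raise Dxx with little change in colour or FA, so losing them could mimic poor clearance. Repeat the analysis with lesion voxels excluded from the ROIs, and use the ratio of the second to third eigenvalues in other tracts as a control for general fibre geometry. Also try placing ROIs, blinded, clear of voxels where that ratio exceeds about 1.8, and report both indices. This empirical cutoff should flag known crossings on your scans, but may also remove real perivascular signal. If you have multiple shells, add free water and crossing fibre estimates. Stronger claims would need longitudinal data and an independent clearance measure.

For the paper, I would write: "Lower ALPS was associated with slower processing speed, but the association was attenuated after adjustment for white matter measures and cannot be attributed specifically to perivascular clearance."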